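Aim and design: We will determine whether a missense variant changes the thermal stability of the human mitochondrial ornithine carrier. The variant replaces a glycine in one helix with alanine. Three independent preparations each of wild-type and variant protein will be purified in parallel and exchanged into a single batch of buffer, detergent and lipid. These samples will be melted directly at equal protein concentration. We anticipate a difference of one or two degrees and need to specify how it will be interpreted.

The analysis will compare the two proteins directly. Each preparation will be measured in triplicate, and its readings averaged. For every parallel pair, we will subtract the wild-type melting temperature from that of the variant, then report the mean difference with a 95% confidence interval. Independent preparations will be the unit of replication.

Small thermal shifts need further controls when they are produced by an added compound and offered as evidence of substrate recognition. Free glycine and alanine at 10 to 50 mM stabilize mitochondrial carriers with unrelated substrates, so such hits have to be compared across several family members. In this design, glycine and alanine are residues in the protein chain, and the solution is the same in every sample. No added compound differs between the groups, and the question concerns stability itself. A panel of unrelated carriers is therefore unnecessary.

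We will report a reproducible negative difference as reduced thermal stability of the variant, and a reproducible positive difference as increased stability. If the interval includes zero, we will report that no change was resolved.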